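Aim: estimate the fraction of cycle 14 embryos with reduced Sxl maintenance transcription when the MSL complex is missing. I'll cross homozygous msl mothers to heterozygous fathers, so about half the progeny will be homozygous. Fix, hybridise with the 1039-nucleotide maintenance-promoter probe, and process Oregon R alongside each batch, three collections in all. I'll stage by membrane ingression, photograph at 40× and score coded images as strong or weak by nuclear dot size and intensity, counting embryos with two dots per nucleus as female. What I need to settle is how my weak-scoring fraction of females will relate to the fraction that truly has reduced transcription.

Think of a female embryo entering cycle 14. Mitosis has just interrupted transcription, and her Sxl dots rebuild as polymerases reload. If fixed in those first minutes, she could look weak while being entirely normal. That would matter if your mutant collections were much younger than the controls, but membrane ingression lets you compare matched stages and set aside the earliest embryos.

She keeps developing during collection and dechorionation, and prolonged crowding under liquid could make her hypoxic. With ordinary prompt handling, however, fixation stops her within minutes, and the dots record what she was transcribing just beforehand. Oregon R processed alongside will expose any shared handling or staining weakness.

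The other concern is that she must show two dots to be counted. If transcription nearly vanished, she could be called male or unscorable, and your estimate would be too low. That requires losing a dot across most of her many nuclei, whereas a partial reduction should leave plenty with two faint ones. Your counts test this, since about half of all staged embryos should be female.

I would expect your weak fraction to be a reasonable estimate of the fraction with appreciably reduced transcription, although subtle reductions will score as strong. Report it beside the stage-matched Oregon R rate and the sex ratio. If that background is substantial, use (mutant weak fraction minus control weak fraction) divided by (one minus control weak fraction). Don't assume it must equal one half, because every embryo shares the mutant mother and heterozygotes may also be affected.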